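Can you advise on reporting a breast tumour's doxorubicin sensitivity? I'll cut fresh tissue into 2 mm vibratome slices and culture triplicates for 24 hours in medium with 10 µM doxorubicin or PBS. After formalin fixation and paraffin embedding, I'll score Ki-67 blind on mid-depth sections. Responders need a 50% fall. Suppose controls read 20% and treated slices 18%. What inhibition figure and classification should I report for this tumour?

Going from 20% to 18%, I get 10% relative inhibition, well short of the 50% threshold. But I need to ask what the scored cells experienced. The middle of a 2 mm slice is 1 mm from either face. Doxorubicin binds avidly to DNA and is trapped by the outer cells, so in a day it penetrates cellular tissue only roughly 0.1 to 0.2 mm. Even allowing for looser stroma, I would expect the centre to receive a small fraction of the 10 µM applied. A sensitive tumour could easily give these numbers.

I also expect the core to be hypoxic, since oxygen reaches a similarly short distance. The 20% control value doesn't reassure me much, because Ki-67 can linger in stalled cells and says nothing about drug delivery.

I would report 10% observed inhibition at mid-depth, with sensitivity not evaluable because exposure was probably inadequate, and I would not classify the tumour as a non-responder. I'd use slices about 200 to 300 µm thick and confirm nuclear doxorubicin fluorescence across a frozen cross-section before applying the threshold. If only the existing blocks remain, I'd compare the outer 100 µm of treated and control slices as an exploratory result.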